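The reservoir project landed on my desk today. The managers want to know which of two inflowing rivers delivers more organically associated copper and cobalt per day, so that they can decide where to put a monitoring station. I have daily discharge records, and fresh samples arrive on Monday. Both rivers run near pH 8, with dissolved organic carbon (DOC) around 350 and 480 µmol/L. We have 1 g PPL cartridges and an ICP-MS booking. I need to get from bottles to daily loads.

My loads will only count what the cartridges retain, so loading pH is the main decision. Leaving the water untouched is tempting, but most ligands would be charged and take their metals to waste. At pH 2, I should retain about four times the carbon. Metal yield changes by that factor times the change in metal per carbon, which is about a half for copper and one for cobalt. That means twice the copper and four times the cobalt.

1. I will filter the samples and set aside portions for DOC and total dissolved metals.
2. I will add trace-metal-grade HCl to a measured pH of 2.
3. I will condition the cartridges with methanol, then 0.01 M HCl, and slowly load one litre each, safely below 1 mmol carbon per gram.
4. I will rinse with two cartridge volumes of 0.01 M HCl, dry under nitrogen, and elute with at least 5 mL methanol, weighing it to get the volume.
5. For ICP-MS, I will dry an aliquot completely, add 1 M nitric acid containing rhodium internal standard, and sonicate for 10–15 minutes.
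6. I will subtract blanks, scale to the whole eluate, and divide by the litres loaded. Multiplying nmol/L by discharge in m³/s and by 0.0864 gives mol/day.

The expected gains rest on few rivers, so I will extract one of ours in replicate at both pH values. I also need recoveries against total dissolved metal, and around a tenth would not surprise me. If totals involve chelating resin, I must UV-digest first, or cobalt could read several times too low.

I will rank the rivers by their loads of metal extractable by PPL at pH 2. The managers should know that this captures only part of the organic pool and that acid may redistribute metals.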